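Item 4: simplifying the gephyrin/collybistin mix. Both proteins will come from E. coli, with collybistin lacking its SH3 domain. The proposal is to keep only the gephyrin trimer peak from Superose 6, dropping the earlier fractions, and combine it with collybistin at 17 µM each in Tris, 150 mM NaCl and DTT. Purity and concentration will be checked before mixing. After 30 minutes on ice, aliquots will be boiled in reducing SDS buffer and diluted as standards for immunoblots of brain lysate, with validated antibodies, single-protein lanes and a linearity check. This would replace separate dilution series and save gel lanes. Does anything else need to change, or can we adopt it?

Gephyrin leaves the Superose 6 column as trimer, with larger oligomers and aggregates discarded in the earlier fractions. That selection could matter in an assembly assay, but an immunoblot standard only needs a known amount of the polypeptide. Since purity and concentration are checked before mixing, the discarded material does not enter the calculation.

In the tube, gephyrin meets collybistin freed of its autoinhibitory SH3 domain. At 17 µM each in physiological salt, the two may bind and could form larger assemblies or droplets during the half hour on ice. This would distort the standard if material were removed, but there is no spin, filtration or second column after mixing. An aliquot of the ordinarily mixed sample carries bound and free protein alike. The short, cold incubation of purified proteins also gives little opportunity for proteolysis.

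Boiling in reducing SDS then dissociates noncovalent complexes and breaks any disulfides. Dilution comes after denaturation, so the proteins are already coated with detergent when they reach the low concentrations at which losses to tube walls matter most. On the gel, gephyrin runs near 93 kDa and the shortened collybistin near 50 kDa, comfortably apart, and each transfers as an individual chain.

At the membrane, an antibody directed against the SH3 domain would miss this collybistin, but the antibodies are validated and the single-protein lanes would expose that immediately. Those lanes also reveal cross-reaction or any change in signal caused by mixing. Bacterial proteins lack the modifications found in brain, but this applies equally to the separate standards being replaced. Finally, the fixed equimolar ratio need not match the lysate, because each protein is read against its own curve, and the linearity check establishes the usable range for each.

Whatever the proteins do together on ice is therefore erased before measurement, and the remaining concerns are covered by the existing design. Adopt the combined standard as proposed.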